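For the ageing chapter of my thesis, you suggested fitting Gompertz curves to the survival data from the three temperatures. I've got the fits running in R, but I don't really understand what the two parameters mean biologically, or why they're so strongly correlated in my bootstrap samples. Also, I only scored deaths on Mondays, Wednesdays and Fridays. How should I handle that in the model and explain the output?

In the Gompertz model, mortality at age t is a × exp(bt). The parameter a is initial mortality, often read as baseline frailty, while b is how quickly mortality rises, the demographic rate of ageing.

Their negative correlation is expected. Log mortality is a straight line with its intercept at day zero, far from most deaths, so a steeper slope forces a lower intercept. It isn't evidence of a biological trade-off, and reporting mortality at a reference age among the deaths greatly reduces it.

Your scoring schedule makes the deaths interval censored:

- Give each fly its last age seen alive (L) and first age found dead (R), which handles weekends automatically. Use NA for R if it escaped or survived, and for L if it died before the first check.
- With temperature as a factor, use the flexsurv package: flexsurvreg(Surv(L, R, type = "interval2") ~ temp, anc = list(shape = ~ temp), dist = "gompertz", data = d).
- In the output, rate is a and shape is b. Temperature effects add to log(a) and b.
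- Refit without anc and use a likelihood ratio test to ask whether temperature changes b.

For each temperature, report a, b, median lifespan and mortality doubling time, ln(2)/b, with confidence intervals from bootstrapping whole vials. Overlay the fits on your survival curves, and try a logistic model if mortality levels off late.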